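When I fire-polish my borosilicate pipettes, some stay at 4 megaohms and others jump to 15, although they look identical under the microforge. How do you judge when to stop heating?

I'd stop by a timed exposure calibrated against resistance. The opening is only about a micron across, so a typical microforge can't show the narrowing that matters, and once the glass softens it closes quickly. If you can clearly see the tip shrink, you've usually gone too far.

Your scatter most likely comes from small differences in distance to the filament, followed by drifting filament temperature and variation in the pulled tips.

1. Check the puller first by measuring five or six unpolished pipettes. They should agree within about 0.5 to 1 megaohm. Note which side each came from, since the two halves of a pull can differ and the smaller tip will close much faster.
2. Fix the position. Bring the tip and filament edge into sharp focus together at high magnification, then set the gap with an eyepiece graticule, starting around 30 to 50 µm. The filament moves as it expands, so judge the gap from its hot position.
3. Lower the heat until polishing takes several seconds, usually at a dull red glow or just below. Shield the forge from drafts and leave the same cooling interval between pipettes.
4. Polish three pipettes each for 2, 4 and 6 seconds, then measure them in the same solutions. Choose the time that reliably raises resistance by about 20 to 30%. To finish at 4 megaohms, pull to a little over 3.

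If you want to check each tip before filling, use the bubble number. Connect the pipette to a 10 mL air-filled syringe, dip the tip in clean methanol, and note the plunger reading when bubbles first appear. Smaller tips need more compression, and you'll soon learn which reading matches your target.

If polishing remains erratic, try pulling directly to the resistance you want. Freshly pulled borosilicate often seals well unpolished, and any of your 4 megaohm pipettes that already seal well need no more heat.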